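Skim a table of HIV antibody results and you might take "resistant" to mean that the antibody did nothing. Often it means only that inhibition never reached 50%. An antibody that reliably blocks a third of the infection gets the same entry as one that blocks none, so its reach is understated.

Cell physiologists face a related trap. They authenticate a proton current by the voltage at which it changes direction. In very small cells, electrical leak shifts that voltage, and the standard test would probably disqualify many real currents. In each case, a yardstick made for clear examples undercounts the difficult ones.

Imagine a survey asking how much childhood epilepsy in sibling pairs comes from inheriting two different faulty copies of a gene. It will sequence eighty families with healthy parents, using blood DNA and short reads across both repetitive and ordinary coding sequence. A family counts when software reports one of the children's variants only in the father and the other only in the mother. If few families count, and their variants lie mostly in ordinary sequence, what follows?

This survey has a yardstick too, since the software must recognise both carriers. Its "no variant", like "resistant", can conceal a real signal. Repetitive DNA blurs that signal, as leak does in the small cell, although the means are different: copying slips, and reads align ambiguously. The tally could therefore be too low, by an unknown amount, and the scarcity of variants near repeats could be partly the filter's doing.

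Before interpreting either finding, the team should start from the children, listing every gene, famous or obscure, where affected siblings share two rare variants. The parents' results should then rank those pairs and show whether the variants sit on opposite copies. A variant reported in neither parent calls for a look at the parents' raw reads before any rejection. Pairs that survive should be checked throughout the family by an independent method, Sanger sequencing, and counted only if further evidence shows that they cause the epilepsy.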